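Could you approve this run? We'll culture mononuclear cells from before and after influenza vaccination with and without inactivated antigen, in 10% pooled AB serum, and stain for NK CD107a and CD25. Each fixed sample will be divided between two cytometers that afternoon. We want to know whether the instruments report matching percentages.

Your medium contributes to the signal, which matters whenever that signal is credited to something else. Anti-influenza IgG in pooled serum can support both markers before vaccination, making the visits look alike. Measuring the vaccine's effect would take paired plasma on the same cells, plus IFN-γ in intact and IgG-depleted serum. Labs report mixed results, and you can check your own pattern in these same files.

Your comparison, though, is between halves of one stained sample. Whatever the serum does is finished before you divide it, so it cannot make the instruments disagree. It even helps by providing positive events. Run the plan as written, and compare the paired percentages.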